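Dear student,

A hasty reader of a weak root response to the chitin fragment CO8 would call the cells insensitive. In fact, Medicago roots release enzymes that chop up the fragment within minutes, so the cells meet less than was applied.

Similarly, a shortened protein can seem unable to bind its partner because it decays during hours in cold cell extract, possibly through the proteasome, the cell's disposal machinery. In both cases the material changes while the experimenter waits.

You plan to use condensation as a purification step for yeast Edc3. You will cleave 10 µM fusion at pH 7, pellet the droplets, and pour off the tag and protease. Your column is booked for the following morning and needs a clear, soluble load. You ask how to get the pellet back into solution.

Your pellet, like the fragment and the shortened protein, will not stay as you left it. Its molecules probably settle into firmer contacts, so an overnight pause could cost you much of the preparation. The other two problems can be treated with enzyme inhibitors, but you have no known enzyme to block, and must end the condensed state early.

The choice of solvent comes from experience with Edc3. Its condensates survive salt and glycerol and form even below 1 µM, but arginine dissolves them, at lower doses after an hour than after a day. Try 50 to 750 mM pH-adjusted arginine on fresh trial pellets, and confirm recovery on a gel. Then pellet the main batch promptly, rinse briefly and resuspend at once. Keep every fraction, and put arginine in the column buffer too.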